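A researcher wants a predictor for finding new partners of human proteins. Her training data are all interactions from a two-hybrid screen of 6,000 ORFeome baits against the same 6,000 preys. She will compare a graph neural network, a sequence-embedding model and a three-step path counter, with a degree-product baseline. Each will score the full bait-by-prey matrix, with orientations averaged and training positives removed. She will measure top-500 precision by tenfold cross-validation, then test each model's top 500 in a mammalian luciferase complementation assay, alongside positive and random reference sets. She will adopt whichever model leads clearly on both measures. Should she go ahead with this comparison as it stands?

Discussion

The comparison is useful only if a model can win by finding new partners and by nothing else, so start with what could fill a top 500. Heavily connected proteins are the first candidate, since graph methods favour them and cross-validation rewards that preference. The degree-product baseline already measures how far popularity alone goes. Yeast-specific artefacts could also be learned, but a mammalian assay with its own reference sets should remove much of that advantage.

Next consider leakage. Related proteins will appear across folds, which would flatter a claim about unseen families. For finding further partners within this collection, however, homology is legitimate evidence, and the prospective assay tests pairs absent from training.

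Now examine what is being ranked. The baits and preys are the same 6,000 proteins, so the full matrix includes 6,000 pairings of a protein with itself. Averaging orientations leaves these untouched, and removing training positives eliminates only the homodimers already detected. Although they are a tiny fraction of roughly eighteen million pairs, they could fill a top 500 many times over. Embedding and graph models that score by similarity tend to rank them highly, because every protein matches itself. The path counter behaves differently, scoring a self-pair through triangles, while the baseline favours only the self-pairs of hubs.

Would requiring both measures catch this? Probably not, because self-association is far more common than interaction between two arbitrary proteins. Held-out homodimers would count as cross-validation successes, and homodimers missed in yeast could give perfectly real luciferase signals. A model could therefore lead clearly twice while identifying few new partners. How much this happens depends on the scoring functions, so it is a substantial risk rather than a certain outcome.

She should go ahead after one change: exclude self-pairs from every ranking and from the held-out positives, before calculating precision or choosing pairs to assay. With that done, I am fairly confident that a clear winner on both measures deserves adoption.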